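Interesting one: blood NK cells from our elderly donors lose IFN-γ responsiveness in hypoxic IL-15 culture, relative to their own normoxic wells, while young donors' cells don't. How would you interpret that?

If these are week-long PBMC cultures in low-dose IL-15, check the controls first. Normoxic NK cells divide and can lose IFN-γ output, while hypoxic cells barely divide, so faster proliferation in young donors could mask suppression. Compare both arms' raw responses, test day 3, and match division counts using a tracking dye.

Otherwise, my best bet is less metabolic reserve: older cells that struggle to increase glycolysis when oxygen falls would lose IFN-γ output. Low phospho-S6 with intact phospho-STAT5 points towards mTOR and metabolism, while a fall in both suggests weaker IL-15 signalling.

It could also be composition, since older donors have fewer CD56-bright and more CD57-positive cells, which respond less to cytokines. Poorer survival in hypoxia could contribute too.

I'd compare IFN-γ within live bright, dim CD57-negative and dim CD57-positive gates, with absolute counts and CMV status. A loss within matched subsets and divisions supports an intrinsic defect, and recovery after overnight reoxygenation would suggest reversible suppression. Test the age-by-oxygen interaction directly, too.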